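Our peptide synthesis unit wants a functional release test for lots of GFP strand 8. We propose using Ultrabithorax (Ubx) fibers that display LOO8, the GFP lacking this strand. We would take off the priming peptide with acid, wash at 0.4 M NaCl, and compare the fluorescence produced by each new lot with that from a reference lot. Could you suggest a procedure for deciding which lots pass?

Your proposed preparation would make good peptide look inactive, because stripping and washing at 0.3–0.5 M NaCl leaves no significant recovery.

Use 10–20 µm fibers containing 10% fusion and 90% plain Ubx. Add 1.0–1.25 M NaCl to both the acid (0.1 M glycine-HCl, pH 2.0, 10 minutes) and three phosphate washes (pH 8.0, 10 minutes apiece). Going to 1.5 M loses the signal in background. Divide the fibers among new lot, reference lot and no peptide. Incubate overnight at 25°C in phosphate with 0.5 M NaCl, using 120 µM for each peptide. The reference should give signal-to-noise around 3.

Why should the earlier salt matter? Most likely, negative residues surrounding the emptied pocket attach to positively charged Ubx and shut peptide out, and salt weakens that attraction. Protection from acid or better refolding could also explain it, but the procedure works in any case.

Accept a run only when the reference clearly exceeds the no-peptide fibers, and pass lots whose increase matches the reference within your preset tolerance.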